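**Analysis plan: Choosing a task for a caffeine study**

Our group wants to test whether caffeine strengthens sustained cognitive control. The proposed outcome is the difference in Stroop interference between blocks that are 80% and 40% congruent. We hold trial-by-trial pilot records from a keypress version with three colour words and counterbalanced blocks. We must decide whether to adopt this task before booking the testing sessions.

Adoption depends on whether the outcome requires control at all. Words can reinstate the response from their last showing, at lags that previous-trial adjustment overlooks. That response fits 80% of congruent and 10% of incongruent trials in one block, against 40% and 30% in the other. A matching benefit alone would thus produce an outcome of 0.6 times its size.

Using the complete pilot sequences, we will link each word to its latest showing within person and block. We will assign +0.5 where the earlier response is now correct and −0.5 elsewhere. We will then discard unlinked trials and those with errors on the current, preceding or linked trial. If block position matters, we will examine first blocks separately.

We will estimate the congruency-by-block interaction in multilevel models with and without this predictor, on the same trials. Reports conflict across laboratories, so we will verify the predicted shrinkage ourselves.

If the interaction disappears, we will reject this outcome, since a caffeine effect could reflect altered retrieval. If it persists, contingency learning remains possible, and we will add unbiased diagnostic words before booking.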